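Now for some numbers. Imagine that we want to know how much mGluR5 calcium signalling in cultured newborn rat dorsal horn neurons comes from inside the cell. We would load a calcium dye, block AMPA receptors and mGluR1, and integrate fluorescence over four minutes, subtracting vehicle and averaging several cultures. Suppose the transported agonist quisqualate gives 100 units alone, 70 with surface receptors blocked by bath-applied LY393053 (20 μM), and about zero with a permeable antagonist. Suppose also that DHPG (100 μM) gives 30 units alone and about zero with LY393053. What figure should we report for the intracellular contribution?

Your numbers give two routes to the answer. Surface blockade leaves 70 of quisqualate's 100 units, and subtracting the surface-only DHPG response also leaves 70. The permeable antagonist shows that essentially all of this requires mGluR5.

Could the supposedly surface-only drugs enter on transporters? If LY393053 reached intracellular receptors appreciably, it should remove more than DHPG's 30 units, yet it removes just that amount. If DHPG acted inside while LY393053 stayed out, some of its response should survive blockade, yet none does. Both would have to enter, with coincidentally matching effects, to hide a large error, which is unlikely.

Quisqualate might also outcompete LY393053 at the surface, since it is much more potent than DHPG. However, 100 μM DHPG should drive surface receptors nearly maximally, and the loss of a matching 30 units suggests that little surface response escaped.

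I would report about 70% intracellular and 30% surface, with the uncertainty across your cultures. Describe it as the share of the quisqualate-evoked, mGluR5-dependent calcium fluorescence integrated over four minutes, since a different time window or agonist could give a different split.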